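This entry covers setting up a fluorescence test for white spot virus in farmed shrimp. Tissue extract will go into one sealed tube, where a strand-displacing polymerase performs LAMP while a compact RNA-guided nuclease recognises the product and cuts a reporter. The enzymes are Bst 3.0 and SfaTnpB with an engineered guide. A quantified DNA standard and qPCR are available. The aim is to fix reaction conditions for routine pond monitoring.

The usual approach is to scan a standard LAMP mix over 50–65 °C and inspect a gel, but that range is centred about 10 °C too high for these enzymes. At 54–65 °C, a full-strength mix amplifies without producing fluorescence. Primers and polymerase jointly inhibit the nuclease, and added weakening by heat likely accounts for much of the loss at 60 °C and beyond.

1. **Set the block to 48 °C.** The pair detects best at 46–48 °C. The nuclease's stand-alone limit of about 55 °C is a poor guide to the complete reaction.
2. **Cut the primer share by about two-thirds.** Use 1.0–1.5 μl per 35 μl in place of 2.5 μl per 25 μl. The leaner mix favours detection, but much deeper cuts weaken the signal.
3. **Assemble 35 μl reactions.** Use 1.2 μl primer mix, 1 μl Bst 3.0, 3.5 μl dNTPs, 2.5 μl amplification buffer, 1.5 μl MgSO4, 2.5 μl 10× FastDigest Buffer, 250 nM SfaTnpB, 750 nM guide and 250 nM reporter, plus extract and water. Include template-free tubes to establish background.
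4. **Incubate for 40 minutes.** Follow with 5 minutes at 80 °C to end the reaction.
5. **Score the reporter.** Cool reactions can be strongly positive with no visible ladder, so a gel can reject good conditions.
6. **Dilute the standard to find the detection limit.** Expect a few copies per microlitre. When comparing temperatures, add 44 °C, which might perform better still.
7. **Validate the test.** Related non-target DNA checks specificity, and running shrimp extracts alongside qPCR checks performance in real material.

Once those checks pass, issue the reduced-primer mix at 48 °C for pond monitoring, moving cooler only if the dilution series supports it.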